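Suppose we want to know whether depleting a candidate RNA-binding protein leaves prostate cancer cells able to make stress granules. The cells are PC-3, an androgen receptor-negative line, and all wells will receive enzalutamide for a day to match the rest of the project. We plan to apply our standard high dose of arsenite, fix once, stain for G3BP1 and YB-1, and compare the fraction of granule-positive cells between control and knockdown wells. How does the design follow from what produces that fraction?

Start with a single cell. It assembles granules once stress exceeds its threshold, and assembly takes time. The fraction scored at fixation is therefore the number of cells that have crossed the threshold and assembled visible granules, divided by all cells counted.

Next, consider what moves the threshold. In androgen receptor (AR)-positive prostate cancer cells, enzalutamide lowers it, so that 20 µM arsenite induces granules although neither agent does alone. Under that combination, AR siRNA makes LNCaP cells lag at 30 and 60 minutes. The lag fades by 75 minutes and disappears above about 100 µM arsenite, so a question about AR's contribution calls for mild stress and several fixations.

Now substitute the present case. PC-3 cells lack AR, and enzalutamide does not sensitize them. There is no lowered threshold to exploit, so arsenite must supply enough stress by itself. The question is also simply whether granules can form, which strong stress answers directly.

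Use the standard high dose and fixation as planned. Include unstressed wells, verify the knockdown, and compare the fractions.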